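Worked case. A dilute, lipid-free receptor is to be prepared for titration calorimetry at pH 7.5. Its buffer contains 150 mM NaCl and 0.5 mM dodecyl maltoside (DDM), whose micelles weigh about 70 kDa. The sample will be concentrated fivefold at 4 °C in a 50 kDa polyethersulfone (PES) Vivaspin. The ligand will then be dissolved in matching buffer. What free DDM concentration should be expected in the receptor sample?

The obvious calculation compares a particle's mass with a filter's rating and treats the outcome as all or nothing. For additives that assemble into loose clusters, this is unreliable. Filters with the same rating can treat them quite differently, for reasons that are not established.

Here the comparison says that 70 kDa micelles stay behind, taking DDM towards 2.5 mM. This particular device, however, is known to let dilute DDM through. Ligand prepared at the calculated level would carry far too much detergent, and the heat of mixing could be mistaken for binding.

Micelle mass and cutoff do not predict retention, which depends on the device and the starting concentration. Use an empirical factor, cf:

final = initial × [1 + cf × (fold concentration − 1)].

For 0.5 mM DDM on 50 kDa PES, cf is about zero, so expect 0.5 mM. A 50 kDa cellulose Amicon or 30 kDa PES device would give about 1.6 mM. Spin buffer alone identically, assay the feed, retentate and filtrate, and use the confirmed retentate level for the ligand buffer.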